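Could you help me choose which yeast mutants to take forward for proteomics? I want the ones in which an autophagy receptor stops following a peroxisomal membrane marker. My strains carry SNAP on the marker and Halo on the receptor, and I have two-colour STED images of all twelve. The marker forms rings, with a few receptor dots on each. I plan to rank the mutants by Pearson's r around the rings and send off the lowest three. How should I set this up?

Retag before ranking: put Halo, which usually labels more densely than SNAP, on the marker for STED, and record the receptor as a GFP fusion confocally. Those dots show location, but their spacing largely reflects chance labelling and detection. This pulls r towards zero, so your ranking could simply select mutants with less receptor. Evidence for choosing GFP is limited to signal quality, so pilot your dimmest strain. Then trace each STED ring, correlate both registered channels along it, and rank with receptor intensity alongside, remembering that resolution is about 250 nm.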